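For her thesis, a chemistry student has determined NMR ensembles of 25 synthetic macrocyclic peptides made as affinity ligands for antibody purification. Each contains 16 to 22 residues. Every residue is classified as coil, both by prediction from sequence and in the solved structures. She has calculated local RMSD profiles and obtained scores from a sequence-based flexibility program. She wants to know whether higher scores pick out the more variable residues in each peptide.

**When does correlating such scores with RMSD overstate skill?**

It does so when chains mix loops with helices or strands. Merely recognizing loops then earns a correlation, so a predictor must beat the ranking coil > strand > helix.

**Could that explain agreement here?**

It could not. Every residue is coil, so that ranking is constant and there is no contrast between classes to exploit.

**How should she proceed?**

She should calculate the usual Spearman correlation between score and RMSD for each peptide, then report the median and spread as her measure of agreement.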